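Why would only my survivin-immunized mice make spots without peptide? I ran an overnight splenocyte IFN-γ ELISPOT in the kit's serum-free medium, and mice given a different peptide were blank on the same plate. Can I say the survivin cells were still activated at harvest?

You cannot say that yet. Serum-free media can contain proteins that stimulate cells primed by just one immunogen, so clean neighbors exclude nothing. Split each mouse's cells, from both groups, between kit medium and base RPMI without serum, albumin or substitutes, which supports assays up to 24 hours. Run no peptide, irrelevant peptide and matching peptide in each. If background recurs only in kit medium while matching-minus-no-peptide counts survive in RPMI, report medium dependence and use RPMI throughout. Evidence for this artifact is limited, so let that comparison decide.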